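An acid-cured polyvinyl alcohol membrane looks intact after a day in water, yet the cell-adhesion peptide blended into it has leached away. Soaking first in strong alkali retains the peptide, for unknown reasons. A sturdy structure's survival says little about its looser contents.

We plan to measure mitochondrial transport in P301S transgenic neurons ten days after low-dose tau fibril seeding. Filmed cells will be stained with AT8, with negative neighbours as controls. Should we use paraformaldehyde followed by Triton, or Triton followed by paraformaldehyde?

The second order washes the specimen before securing its contents, so loose material can leave unnoticed. Inclusions persist like the fibres, while soluble phospho-tau escapes like the peptide, although here fixation is what retains it. Affected neighbours could then pass as controls, shrinking any transport deficit.

Extraction can hide widespread seed-induced staining, so start with paraformaldehyde. Results vary between labs, so check your cultures.

1. Fix seeded and unseeded P301S cultures in detergent-free 4% paraformaldehyde, then permeabilise and stain.
2. If AT8 separates them, classify filmed cells without extraction, scoring diffuse or punctate early pathology separately.
3. If AT8 is high in both, classify inclusions with MC1, pFTAA or extraction, omitting the early class.
4. Either way, compare transport in inclusion-negative neighbours with that in unseeded P301S neurons.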